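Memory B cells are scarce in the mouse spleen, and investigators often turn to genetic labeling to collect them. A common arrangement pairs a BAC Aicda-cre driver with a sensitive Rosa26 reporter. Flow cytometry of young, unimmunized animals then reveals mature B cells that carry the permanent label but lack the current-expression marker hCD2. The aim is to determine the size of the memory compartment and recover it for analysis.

A permanent label acquired during B-cell development persists in mature naive cells. Such cells can dominate this population, and removing their transitional precursors from the gate does not remove them. Estimate their share as b/f, where b and f are the labeled fractions of transitional T2 and mature non-germinal-center cells, assuming stable labeling and equal survival. Because reports disagree, determine this ratio for each driver, reporter and age. Assign memory status only with additional evidence: a switched isotype or, on IgM⁺ cells outside the marginal zone subset, CD73, CD80 or PD-L2. Accept and report the loss of marker-negative memory.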